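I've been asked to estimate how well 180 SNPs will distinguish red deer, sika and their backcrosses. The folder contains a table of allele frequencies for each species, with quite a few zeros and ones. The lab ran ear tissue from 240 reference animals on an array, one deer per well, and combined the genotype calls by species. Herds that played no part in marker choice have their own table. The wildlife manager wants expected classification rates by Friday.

Array frequencies come either from counting individual genotypes or from interpreting the signal of mixed DNA. With mixtures, measurement noise and possibly missed rare alleles can inflate Fst, and I would measure that excess and move the populations closer before simulating.

Here each deer had its own well, so these are counts. A zero means no copy was called among the sampled animals, and there is no pooling error to offset. I'll use the independent herds' frequencies as supplied, simulate parents, F1s and backcrosses, and report how often each is classified correctly.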